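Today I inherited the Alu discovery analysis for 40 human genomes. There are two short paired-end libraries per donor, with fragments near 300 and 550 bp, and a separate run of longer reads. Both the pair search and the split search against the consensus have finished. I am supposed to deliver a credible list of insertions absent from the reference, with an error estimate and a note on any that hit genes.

My first instinct is to trim a few dozen bases around known Alus, but that only allows for breakpoint uncertainty. A normal pair reaching into a reference Alu can look discordant just because its fragment is unusually sized, placing a false call hundreds of bases off. I need about a fragment length on either side, so I'll use each library's upper percentile.

That will hide a lot of genome. I'll apply it only to pair-only calls, which must also have two fragments per side. Our long split reads don't rely on fragment size, so uniquely anchored ones bypass it.

What else resembles the consensus? Alu came from 7SL RNA, whose copies sit under srpRNA, outside my Alu track. I'll exclude everything within 200 bp of 7SLRNA, split calls included. Unrelated repeats can stay unmasked.

Those widths have thin support, so I'll graph density against distance for each evidence type and count known insertions lost.

For the error estimate, I'll run PCR on random calls from each search. Gene hits get their own batch, since a random draw could easily miss rare 7SL artifacts.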